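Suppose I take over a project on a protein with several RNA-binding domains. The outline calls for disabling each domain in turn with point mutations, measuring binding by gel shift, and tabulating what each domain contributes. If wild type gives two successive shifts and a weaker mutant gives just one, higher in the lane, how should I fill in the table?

The weaker binder's band is the slower one, and that could mean extra protein copies. It does in purified human TRBP, whose lysine-to-alanine domain mutants form siRNA complexes that enlarge with added protein. For my protein, that needs checking.

I'll begin with Superdex 200 gel filtration of mutant and wild type at 330, 650 and 1,300 nM, each with 300 nM RNA in 150 mM NaCl. Only steps with equal stoichiometry will earn a domain contribution in my table. Bigger or growing complexes get an apparent Kd and a size.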